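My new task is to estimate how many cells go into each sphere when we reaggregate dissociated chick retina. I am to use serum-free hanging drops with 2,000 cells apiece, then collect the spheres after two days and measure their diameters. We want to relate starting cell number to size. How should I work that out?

Most people would assign 2,000 cells to every sphere, which assumes one sphere per drop. Mouse embryonic stem cells break that assumption in N2B27, forming several of unequal size. That does not establish the same for retina, but it gives me reason to look.

With a mean of k spheres per drop, the average starting number is at most 2,000/k. Before pooling, I will photograph about ten intact drops at 48 hours, count and measure even the small spheres, and use that k in my estimate.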